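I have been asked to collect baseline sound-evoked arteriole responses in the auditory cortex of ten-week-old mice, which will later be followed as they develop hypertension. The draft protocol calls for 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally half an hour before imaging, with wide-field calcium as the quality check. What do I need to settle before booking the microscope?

The sedative worries me. It severely reduces sound-evoked dilation while wide-field calcium looks fine, so my quality check would pass a depressed baseline. Only example recordings show this, and labs disagree, so I'll first measure resting diameter and dilation in the same arterioles awake, sedated and under 1% isoflurane, on separate days. If awake imaging proved impossible, about 1% isoflurane would give me dilation, although larger and later than normal. I need normal coupling as my reference, so I'll train the mice for head fixation and collect the baselines awake.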